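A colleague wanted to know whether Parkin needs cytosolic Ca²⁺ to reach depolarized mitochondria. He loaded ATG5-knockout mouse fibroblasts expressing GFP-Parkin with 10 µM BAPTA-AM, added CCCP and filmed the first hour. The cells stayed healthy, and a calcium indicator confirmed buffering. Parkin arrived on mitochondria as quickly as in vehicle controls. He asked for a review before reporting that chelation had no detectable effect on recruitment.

Taking the standard 10 µM and checking only health and buffering has a weakness when the endpoint is mitochondrial clearance. That much BAPTA-AM can inhibit autophagy as a whole, making leftover mitochondria look like evidence of a selective calcium requirement. Such experiments need a dose chosen by comparing LC3-II with and without bafilomycin A1.

Here, however, the endpoint is Parkin's arrival, which precedes engulfment and degradation. The cells also lack ATG5, so conventional LC3-dependent autophagy is already absent from both groups. Its suppression by the chelator cannot explain anything in these movies, and an LC3 flux titration would have no lipidated LC3 to measure.

His design is appropriate, and he should go ahead with the existing dose. He can plot the fraction of cells with mitochondrial Parkin over time for each treatment, show the variation between independent repeats, and include his health and buffering controls. His proposed statement stands: under these conditions, 10 µM BAPTA-AM did not detectably alter Parkin recruitment.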